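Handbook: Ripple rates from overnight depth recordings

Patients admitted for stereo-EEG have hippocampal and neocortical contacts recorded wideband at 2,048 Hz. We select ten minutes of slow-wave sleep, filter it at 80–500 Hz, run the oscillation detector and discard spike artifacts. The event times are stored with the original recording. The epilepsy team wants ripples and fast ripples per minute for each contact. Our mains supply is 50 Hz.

A quick tally would count some gamma bursts as ripples. Brief bursts have broad spectra, so strong ones below 80 Hz can get through steep filters, and as real oscillations they survive spike rejection. They may make up a fifth of detections, though evidence is limited, so measure the share per patient.

1. Extract one second of **unfiltered** signal around each event, because filtering hides low peaks.
2. Compute a Stockwell transform (Gaussian window, standard deviation 1/f seconds). Read its power at the maximum of the filtered trace's Hilbert envelope, where the event is strongest.
3. Locate the peak within **60–500 Hz**. Starting at 80 Hz would force gamma into the ripple band.
4. Exclude mere background. Across the envelope's half-maximum width, the minimum between 40 Hz and the peak must be under 0.8 times peak power, and the peak must exceed half the nearest maximum below that trough. Calibrate these provisional thresholds visually.
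5. Report gamma (below 80 Hz), ripples (80 to under 250 Hz) and fast ripples (250–500 Hz) separately, so each rate describes its own band.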